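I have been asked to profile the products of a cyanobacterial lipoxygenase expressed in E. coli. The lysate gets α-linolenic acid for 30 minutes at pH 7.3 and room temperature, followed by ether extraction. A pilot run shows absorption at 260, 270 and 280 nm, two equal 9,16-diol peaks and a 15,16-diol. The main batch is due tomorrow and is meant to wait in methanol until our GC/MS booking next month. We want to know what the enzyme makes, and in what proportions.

A diol pattern like this arises when water opens an allylic epoxide, here probably the 15,16-epoxytriene. Leukotriene A4 lasts only seconds in buffer, but some of this analogue apparently survives a half-hour incubation and ether extraction. A month in methanol could turn it into equal amounts of two 9-methoxy-16-hydroxy diastereomers. I would credit the enzyme with compounds it never made, and my diol total would understate the epoxide. The storage solvent is therefore the main thing to change.

I will extract with minimal acid, remove water and evaporate without heat. I will run a portion by HPLC at once and put the bulk in about 1 mL of dry acetonitrile at −80°C, under argon in amber glass with a PTFE-lined cap. One aliquot will go into methanol for comparison.

During reduction and esterification I must keep methanol contact brief, and I should avoid acidic aqueous eluents. I will separate the reduced methyl esters on silica with 0.7% isopropanol in hexane at 210 nm, then 5% at 270 nm. The order should be the 13-hydroxide, any epoxy alcohol, the methoxy pair, the 15,16-diol and the 9,16-diols.

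Adducts and diols share a chromophore, so I need GC/MS of the trimethylsilyl ethers before and after hydrogenation. The calculated masses are 324 for adducts and 310 for diols, or 410 and 468 as silylated methyl esters. After hydrogenation, the C9 fragment should be m/z 201 for adducts and 259 for 9,16-diols.

A 1:1 pair that grows in methanol and is absent from acetonitrile would indicate surviving epoxide. I would report it as an artifact and add it to that aliquot's hydrolysis diols. The 9,16-diols alone are not proof, since double dioxygenation can also supply them.

Survival has been inferred in only one enzyme system, and aprotic storage is untested, so I will also compare fresh and stored portions.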